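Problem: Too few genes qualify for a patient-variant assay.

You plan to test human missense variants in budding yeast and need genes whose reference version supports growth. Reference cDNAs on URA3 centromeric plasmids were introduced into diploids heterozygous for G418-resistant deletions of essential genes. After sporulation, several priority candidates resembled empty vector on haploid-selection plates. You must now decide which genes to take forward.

Possible cause: The plates may have excluded usable genes. They can miss something like one true replacement in three, including partial rescue and rescue by the yeast gene itself. A successful native control does not show that weak rescue would be visible.

Action: Before dropping a candidate, dissect its tetrads on nonselective agar, together with empty-vector and native-gene controls. Start with twenty and add more until about fifteen wild-type spores carry the plasmid. Incubate for a week, then replica-plate everything, especially small colonies and third survivors. Retain the gene if you repeatedly find G418-resistant, Ura-positive spores that cannot grow on 5-FOA. Label rescue partial if they are consistently smaller than native-rescued spores.

Record failure only when none appear and the native gene rescues. A failed native control or viable empty-vector deletion spores leaves the candidate unresolved. If you already have enough targets, you can list the others as untested by dissection.

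Limits: The estimate is tentative, and experience differs among laboratories. Track how many of your own calls change.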